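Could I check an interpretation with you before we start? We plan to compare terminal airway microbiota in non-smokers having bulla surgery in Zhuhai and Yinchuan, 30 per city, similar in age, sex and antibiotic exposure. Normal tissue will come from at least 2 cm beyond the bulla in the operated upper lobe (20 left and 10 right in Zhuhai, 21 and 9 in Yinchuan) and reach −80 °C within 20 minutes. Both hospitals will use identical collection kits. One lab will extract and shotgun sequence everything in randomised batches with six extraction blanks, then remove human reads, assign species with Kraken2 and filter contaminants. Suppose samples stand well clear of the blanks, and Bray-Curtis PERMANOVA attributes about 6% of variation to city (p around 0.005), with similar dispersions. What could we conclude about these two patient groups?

If this result were wrong despite clean controls, the likeliest fault would lie before extraction. Each city has its own hospital, so DNA acquired in theatre would track city perfectly, escape the extraction blanks and survive batch randomisation. It would, however, need to form an appreciable, consistently different share of the profiles, because Bray-Curtis is driven mainly by abundant taxa. Identical kits remove the most obvious source, surgical excision avoids passage through the mouth, and brief sterile handling should add little to a signal already well above reagent background. This remains possible but is not the leading explanation. It would become more credible if skin or water organisms drove the separation.

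The blanks also cannot reveal leftover human reads misclassified as microbes. To create a city effect, these would have to differ systematically between groups. With comparable tissue, the same freezing limit and one pipeline, they are more likely to add shared background, although reads from the main discriminating species are worth confirming by alignment.

The supported conclusion is that these two patient groups differ modestly in the microbial DNA composition of their distal lung tissue. Similar dispersions favour a shift in average composition over a difference in spread. City accounts for about 6% of variation, leaving about 94% within groups, so substantial overlap is expected. This is an association in non-smoking bulla patients at two hospitals, and it does not establish that climate or pollution caused the difference, that the organisms are alive, or that residents generally differ.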